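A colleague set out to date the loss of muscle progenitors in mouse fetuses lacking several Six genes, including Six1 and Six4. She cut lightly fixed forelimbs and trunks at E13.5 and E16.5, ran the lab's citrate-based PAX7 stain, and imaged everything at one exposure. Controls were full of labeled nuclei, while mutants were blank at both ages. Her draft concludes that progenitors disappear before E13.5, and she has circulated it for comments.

Processing mutants beside littermates is the usual safeguard, but it only establishes that normal amounts of PAX7 are detectable. SIX proteins act upstream of Pax7, so surviving mutant cells may contain too little protein for this stain. The draft could therefore date their loss too early.

The most important revision is to establish detection in the mutant itself. Use residual back muscle, since losing Six1 and Six4 eliminates limb muscle and empty limbs cannot test sensitivity.

1. Rehydrate adjacent 10–12 µm mutant sections in PBS. Assign them to citrate alone, acetone alone or both, each with a no-primary control.
2. For citrate treatment, heat at pH 6 and 95°C for 15 minutes, then cool for 20 minutes.
3. For acetone treatment, immerse at −20°C for 10 minutes, then air-dry for 10 minutes. This is the step that may uncover cells the routine stain misses.
4. Block for 1–3 hours at room temperature in 5% horse serum with 0.5% Triton.
5. Incubate with primary antibody overnight at 4°C, wash, and apply secondary for 45–60 minutes at room temperature.
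6. Select the treatment giving the clearest specific nuclear signal in mutants, and restain both genotypes with it.

The three-way comparison is needed because support for acetone is thin, and whether it should replace or follow citrate is unsettled.

Before accepting any remaining zero, she should show positive mutant cells at an age or site where they persist. She should also stain myosin and express counts per muscle area. MYOD, myogenin or a lineage reporter would help reveal cells that have differentiated or merely lost PAX7. Number and brightness belong in separate panels, with brightness compared only between identically processed sections.

For now, her slides support only the statement that no PAX7-positive cells were detected under these conditions.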